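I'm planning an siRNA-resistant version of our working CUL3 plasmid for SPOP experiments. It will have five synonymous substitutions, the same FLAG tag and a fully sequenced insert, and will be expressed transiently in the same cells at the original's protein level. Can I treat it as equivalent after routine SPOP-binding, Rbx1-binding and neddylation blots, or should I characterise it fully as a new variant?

Best answer: You would be accepting a construct on signs that fall short of its final task, which can hide a failure further along. For example, stably restored Mff can divide mitochondria yet fail to support interferon induction, probably owing to excess phosphorylation.

With cullins, even a conservative amino acid replacement can leave your three blots normal while hindering degradation, apparently by weakening adaptor–substrate binding. That is why missense variants need recruitment and depletion tests before being called neutral.

But there must be a difference for the blots to miss. Your substitutions are synonymous, so the cells will make the identical protein, at the same level and by the same delivery method. Take the routine route: confirm that expression survives the siRNA, run your usual blots, and use the plasmid.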